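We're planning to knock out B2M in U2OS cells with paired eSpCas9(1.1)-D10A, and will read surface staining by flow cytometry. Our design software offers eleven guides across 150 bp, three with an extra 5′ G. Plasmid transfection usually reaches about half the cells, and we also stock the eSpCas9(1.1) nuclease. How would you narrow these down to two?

Your stock makes it tempting to select with one tool and work with another. If the selecting tool has stricter needs, it rejects candidates that would have served. Yeast researchers meet this when weak phosphate transporters fail a growth test, probably because growing takes far more than a little uptake.

Your nuclease needs two cutting domains, HNH and RuvC, and your nickase only the first. Perhaps for that reason, or because a good partner compensates, guides that disappoint with the nuclease can excel in pairs. Filtering on nuclease activity or spacer length could cost you the best combination.

Start with the nickase, and keep all eleven. Transfect every opposite-strand, PAM-out pair spaced up to about 100 bp, in three independent replicates. Include non-targeting and single-guide controls, holding total DNA constant. Rank pairs by background-subtracted knockout around day 10, divided by the transfected fraction around day 3. Repeat the leaders, sequence across both nicks, and take the best reproducible pair.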